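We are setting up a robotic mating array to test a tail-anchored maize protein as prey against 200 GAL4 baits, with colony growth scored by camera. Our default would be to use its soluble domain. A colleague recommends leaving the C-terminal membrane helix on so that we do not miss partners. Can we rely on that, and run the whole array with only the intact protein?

Keep the helix, but pilot both forms. Soluble fragments can miss real partners: lettuce LsNAC069 interacts selectively in GAL4 assays when anchored, and loses even plant-confirmed interactions without its anchor region. Success with your maize protein is less certain, since some close relatives of LsNAC069 interact poorly even when intact. Nor does every yeast hit hold up in plants.

Array the full-length prey beside one ending just before the helix, both fused at the N-terminus, with negative controls and expression blots. Make that comparison before committing all 200 baits, with the intact prey as your default.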